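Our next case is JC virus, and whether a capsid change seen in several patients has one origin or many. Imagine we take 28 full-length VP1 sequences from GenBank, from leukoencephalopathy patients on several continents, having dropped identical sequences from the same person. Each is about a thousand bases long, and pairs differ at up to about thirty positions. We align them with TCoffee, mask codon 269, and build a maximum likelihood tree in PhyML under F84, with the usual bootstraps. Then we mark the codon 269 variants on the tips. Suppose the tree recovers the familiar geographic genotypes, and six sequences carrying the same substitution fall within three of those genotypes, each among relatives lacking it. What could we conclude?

The obvious reading is that the substitution arose independently at least three times, once or more in each genotype. Had it arisen only once and been inherited, we would expect its carriers to cluster together, and instead each has relatives that lack it.

Could errors in the tree have scattered the descendants of a single mutant ancestor? With at most about 3% divergence, some branches will rest on one or two changes, and we should expect weak bootstraps near the tips. That could easily shuffle neighbours within a genotype. For a single origin, however, we would need the carriers in at least two genotypes to be in the wrong genotype altogether. Those assignments reflect combinations of shared bases at other positions in VP1, which the misplaced sequences would have had to acquire by coincidence. At such low divergence, repeated changes at a site do little to obscure ancestry, and our recovery of the familiar geographic groups indicates that the tree has captured this broader structure. Masking codon 269 also means that the substitution had no say in where its carriers landed.

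Uncertainty in the fine branching therefore affects only the exact count, since two carriers within one genotype might share an origin, and we would not insist on six separate events. The conclusion of multiple origins holds: the same capsid change has arisen at least three times, on different JC virus backgrounds.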